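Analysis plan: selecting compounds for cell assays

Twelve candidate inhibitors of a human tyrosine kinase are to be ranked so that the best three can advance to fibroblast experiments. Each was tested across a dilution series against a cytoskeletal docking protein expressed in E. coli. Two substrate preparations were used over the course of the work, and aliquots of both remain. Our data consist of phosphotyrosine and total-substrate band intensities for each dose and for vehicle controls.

Ranking will wait until each substrate preparation has its own measured baseline. A docking protein can acquire phosphate on tyrosine, as well as serine and threonine, inside E. coli. No inhibitor will remove it, so a simple percentage of vehicle signal could make complete inhibition look partial and favour compounds tested on the cleaner batch.

Evidence on how often this occurs is scant. We will therefore examine both untreated preparations by blot and mass spectrometry. If both are negative, standard controls will suffice. Otherwise, we will repeat the series on one batch, with no-kinase lanes on every blot. Phosphatase pretreatment will not excuse those lanes, as it may leave signal behind.

For each unsaturated lane, R will be phosphotyrosine signal divided by substrate amount. We will calculate:

Remaining activity (%) = 100 × (R with compound − R without kinase) / (R with vehicle − R without kinase).

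The vehicle increase must be reproducible and require ATP and active kinase. If background overwhelms it, we will switch to gamma-labelled radioactive ATP. The three compounds that halve corrected activity at the lowest concentrations will advance.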